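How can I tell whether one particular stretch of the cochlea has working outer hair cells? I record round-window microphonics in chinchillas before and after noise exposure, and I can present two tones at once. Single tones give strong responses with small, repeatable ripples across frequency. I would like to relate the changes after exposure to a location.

Most people would saturate that stretch with a suppressor right beside the probe frequency, but the currents this isolates largely cancel. Around 4 kHz, expect a signal about 18 dB under the probe-alone microphonic, even with visible ripples.

Instead, tune the suppressor to your target and divide its frequency by 2.1 to get the probe. Take the complex difference at the probe frequency, without minus with suppression. These better-aligned currents come out only about 8 dB under, and they report on the suppressor's location. The figures are provisional and apical damage is untested, so compare your map with neural threshold shifts.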